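How much can I learn from a mutant that fails just as I expected? I have been reading about Robo3, a fly guidance receptor. Swapping domains to prevent its cleavage leaves it cleaved in cultured cells, and nobody knows why. The swap does abolish binding to a partner that boosts surface levels, so poor signalling could falsely implicate cleavage.

Then there is Rev, an equine viral protein that exports RNA from the nucleus. The L95D substitution stops it assembling with itself but also misplaces it, so export fails even for RNAs that need little assembly. Both mutants can deliver the predicted answer for an unintended reason.

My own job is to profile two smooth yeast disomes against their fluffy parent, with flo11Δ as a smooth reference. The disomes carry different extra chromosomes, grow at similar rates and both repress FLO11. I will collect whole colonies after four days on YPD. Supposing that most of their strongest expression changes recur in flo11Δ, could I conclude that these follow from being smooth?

That argument would rest on one alteration having one consequence, and any hidden consequence would swell the apparent effect. I mean to remove architecture, as the Rev mutant was meant to remove assembly. My equivalent of misplacement, or of Robo3's missing partner, is a broad transcriptional response to Flo11 loss. It reaches FLO11's own regulators, probably through feedback. All three smooth strains are short of Flo11, so their agreement cannot single out shape.

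I could say only that deleting FLO11 reproduces the changes. Smoothness can leave expression nearly untouched, and to measure its share I need a smooth strain that still expresses FLO11. I will build two cis3Δ isolates, verify both properties, and sequence them alongside the others. Changes of comparable size throughout will be candidate shape effects. Those shared with flo11Δ but missing from cis3Δ I will describe as consistent with reduced Flo11.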